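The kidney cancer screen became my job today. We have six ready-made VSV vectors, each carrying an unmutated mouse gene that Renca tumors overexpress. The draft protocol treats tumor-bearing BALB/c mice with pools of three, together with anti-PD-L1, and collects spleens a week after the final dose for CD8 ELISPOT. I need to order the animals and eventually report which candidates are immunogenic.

The harvest date is what I most need to change. A week catches the antiviral peak, but a self-antigen response may build for several more weeks. With each vector at one-third dose, a useful candidate could look blank early and be positive a month after dosing.

I will order enough mice to make the decision at day 30, plus a day 10 cohort that cannot eliminate anything. Doses per vector will be equal, and pooled negatives will be repeated singly at full dose. Each harvest needs blockade-only mice and irrelevant-vector mice with matching total dose and antibody.

My targets will be Renca, an unrelated tumor, candidate peptides, and a vector peptide. I will keep the original plating density and add a lower one late. Net spots per million equal (stimulated − unstimulated) × 10^6 / CD8 cells plated, and I will keep specific responses exceeding same-day vector controls.

Treatment must start early enough for controls to survive, with dates preassigned and deaths recorded. This timing has thin support across models, so rising borderline counts will mean sampling later.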